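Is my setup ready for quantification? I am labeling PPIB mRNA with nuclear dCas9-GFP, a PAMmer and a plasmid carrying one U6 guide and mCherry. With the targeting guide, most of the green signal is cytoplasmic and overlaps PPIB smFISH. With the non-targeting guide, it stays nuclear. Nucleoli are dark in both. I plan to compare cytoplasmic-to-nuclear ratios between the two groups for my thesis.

Yes, go ahead with that plasmid. One cassette falls short when dCas9 production exceeds the guide supply, as can happen in CMV lines. You would then expect glowing nucleoli and little specific cytoplasmic signal, and you would move to three to six cassettes. Your dark nucleoli, backed by strong targeted relocation, indicate that guide is keeping up, so extra copies are unnecessary. Take about 100 mCherry-positive cells per group, subtract background from the mean cytoplasmic and nuclear intensities, divide the first by the second, and compare the groups as planned.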